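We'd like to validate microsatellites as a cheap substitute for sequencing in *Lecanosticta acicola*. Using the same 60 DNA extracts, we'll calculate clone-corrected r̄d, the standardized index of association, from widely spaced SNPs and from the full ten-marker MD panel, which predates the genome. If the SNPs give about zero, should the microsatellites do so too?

Only one of your marker sets was chosen by position. When sampling points are placed blind, some may coincide, and the duplicated information appears as correlation in any statistic that treats them as distinct.

Your spaced SNPs can be reshuffled by sex, whereas coinciding microsatellites are passed on as a unit. Expect the panel to err upward, perhaps suggesting clonality and failing your validation unnecessarily. By calculation, two wholly redundant pairs among ten equally variable markers add about 0.04.

Two pairs do overlap in the reference assembly: MD11 falls within MD1, and MD6 runs into MD10. Validate an eight-marker panel instead, keeping whichever member of each pair scores more reliably. Redefine genotypes before clone correction, test with 999 permutations, and compare that result with the SNPs. Then swap in the omitted partners, which should leave the conclusion unchanged.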